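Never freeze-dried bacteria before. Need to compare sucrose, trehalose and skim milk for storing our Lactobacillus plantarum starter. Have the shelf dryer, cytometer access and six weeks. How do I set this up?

Compare the three at 10% w/v against a no-protectant control, using plate counts as the main readout and cytometry as support. Spend week one on a practice run, dry three independent cultures in week two, and store for four weeks.

1. Filter-sterilise the sugars in water. Autoclave reconstituted skim milk gently, at 110 °C for 10 minutes.

2. Grow cultures in MRS at 30 to 37 °C to early stationary phase, about 16 to 18 hours. Spin at 5,000 g for 10 minutes, wash in saline, and split each culture among the protectants and a water control at about 10^10 CFU/mL.

3. Leave for 20 minutes, plate for starting counts, and fill 1 mL per sterile 5 to 10 mL vial, with stoppers half seated. Each vial is sampled once, so duplicates at the five points below need 120 vials, plus spares.

4. Freeze on the shelf to -45 °C and hold for three hours. Dry at about -30 °C and 50 to 75 mTorr for 30 to 40 hours, keeping the product below about -33 °C so sucrose does not collapse. Once product temperature reaches shelf temperature, ramp slowly to 20 °C and hold for 8 hours. Stopper under vacuum or dry nitrogen, then crimp.

5. Test immediately, then after two and four weeks at both 4 and 30 °C. The warm set reveals differences that refrigeration may hide, though it won't establish shelf life.

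6. Rehydrate to the original volume for 15 minutes, dilute, plate on MRS, and count after 48 hours. Report drying and storage log losses separately.

7. For cytometry, use SYTO 9 and propidium iodide with fresh and heat-killed controls. Include a milk-only blank, because milk particles overlap with bacteria.

Collapsed or sticky cakes usually mean drying was too warm or short, so fix that before ranking protectants. Finally, check acidification in your usual substrate, since survivors can still be slow starters.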